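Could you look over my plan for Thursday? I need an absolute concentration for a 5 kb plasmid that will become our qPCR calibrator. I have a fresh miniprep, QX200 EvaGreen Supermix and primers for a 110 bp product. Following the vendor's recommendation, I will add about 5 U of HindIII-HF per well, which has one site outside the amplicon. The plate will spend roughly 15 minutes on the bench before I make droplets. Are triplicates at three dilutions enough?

First confirm that the plasmid gets cut. HindIII-HF can barely work in this mix at room temperature, and supercoiled templates may amplify poorly, lowering every replicate's count.

Prepare two 22 µL reactions containing 1× supermix, 5.5 U of enzyme and 140 ng of plasmid. Hold one on the bench and one at 37 °C for 15 minutes. Run both on agarose beside uncut plasmid and a digest in the enzyme's own buffer. Before making droplets, use whichever incubation reproduces the linear control. Expect to need 37 °C, but the evidence is limited, so let your gel decide.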